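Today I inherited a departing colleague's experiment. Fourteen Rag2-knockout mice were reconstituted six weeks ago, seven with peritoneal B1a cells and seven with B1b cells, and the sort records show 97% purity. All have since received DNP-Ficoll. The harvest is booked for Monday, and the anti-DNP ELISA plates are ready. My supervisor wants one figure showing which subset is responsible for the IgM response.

Ordinarily I would draw two bars, perhaps correcting for B cell recovery, but that assumes each mouse still holds what was injected. B1a recipients can acquire a sizable B1b population, by losing CD5 or through overgrowth of contaminants, while B1b recipients tend to stay B1b. Matching bars could thus mask a real difference. Support for this is thin and varies among labs, so I need to see whether it happened in these mice.

On Monday I will take serum and peritoneal lavage under the same animal ID and count the live cells. My B1 gate will be CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. CD5 comes afterward, with its threshold set from a staining control and an intact wild-type mouse.

The essential calculation, done for both subsets in all fourteen animals, is subset number = live lavage cells × subset fraction of live cells. I will graph these by group before reading anything into the serum. If phenotypes held, two bars will do.

Then I will measure anti-DNP IgM, plus total IgM to verify reconstitution. The figure will show anti-DNP IgM against B1a number in one panel and B1b number in another, with symbols for the groups. I will add Spearman correlations and look within each group, since separation between groups can create a pooled trend. Titers rising with B1b in both would implicate CD5-negative cells. If total B1 number does just as well, I may only be seeing engraftment.

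With enough animals and counts that were not strongly correlated, I could fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c. Fourteen is few, so I will stay descriptive.

Responders can leave for the spleen and lose CD5 on activation, so I will also count splenic antibody-secreting cells and request unimmunized recipients for comparison. Telling conversion from outgrowth must wait for allotype-marked or congenic donors.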